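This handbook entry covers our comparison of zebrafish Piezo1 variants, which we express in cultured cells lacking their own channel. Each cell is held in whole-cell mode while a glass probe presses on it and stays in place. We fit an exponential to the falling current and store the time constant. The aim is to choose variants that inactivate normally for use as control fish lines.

1. Test every variant by cell-attached pressure clamp, especially apparently normal ones. Cells relax beneath a stationary probe, probably closing channels by deactivation and hiding defective inactivation.
2. Confirm that suction activates the fish channel, because the assay requires it. Apply near-saturating 500 ms steps and divide peak by final current. Ratios below wild type suggest impairment.
3. Before accepting a control, confirm that a conditioning pulse reduces its next response as much as wild type's, since patches also adapt.
4. Compare both stimuli using a known inactivation mutant, because laboratories disagree about how much poking hides.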